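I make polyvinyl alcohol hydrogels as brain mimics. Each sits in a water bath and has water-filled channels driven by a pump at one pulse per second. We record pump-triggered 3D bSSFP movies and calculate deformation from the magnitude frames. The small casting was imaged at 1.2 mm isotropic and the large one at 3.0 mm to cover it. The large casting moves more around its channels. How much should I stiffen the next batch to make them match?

Displacement maps like these are inferred from changing brightness. In phase-based optical flow, spatial filters assign a local phase to the image pattern, and motion is essentially the change in that phase divided by its spatial gradient. Blurring therefore need not lower the answer. A voxel containing both gel and water may fluctuate in brightness and appear to move, and any error in voxels is 2.5 times larger in millimetres in your large casting.

Leave the recipe alone until you have rescanned. In brain images, voxels beyond roughly 1.8 mm can exaggerate motion even with matrix and smoothing matched. That evidence is qualitative, its cause is unconfirmed, and gels may have a different limit.

Image the small casting twice at each of 1.2, 1.8 and 3.0 mm with the pump unchanged. Use one padded matrix and the same smoothing in millimetres. A shift exceeding the scatter between repeats points to the imaging. Then compare both castings at one fine resolution, confirm the amplitudes with time-integrated phase-contrast velocities, and reformulate only if the difference survives.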